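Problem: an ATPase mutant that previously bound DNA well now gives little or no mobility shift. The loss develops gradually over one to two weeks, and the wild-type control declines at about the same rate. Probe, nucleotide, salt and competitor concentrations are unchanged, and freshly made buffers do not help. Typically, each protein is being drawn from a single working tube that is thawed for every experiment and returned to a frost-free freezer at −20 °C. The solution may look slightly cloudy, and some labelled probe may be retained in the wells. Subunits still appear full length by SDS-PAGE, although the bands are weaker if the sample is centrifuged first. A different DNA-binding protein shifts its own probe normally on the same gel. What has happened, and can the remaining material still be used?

Both proteins have almost certainly aggregated through repeated freezing and thawing, made worse by the warming cycles of the frost-free freezer. Cloudiness, probe in the wells and weaker bands after centrifugation all point to insoluble protein, while the full-length subunits argue against proteolysis. Because the wild type declines too, the mutation is unlikely to be responsible, and the normal shift with another protein clears the gel system.

Do not use the remaining working tubes for affinities or for comparing mutant with wild type. The aggregated material is unlikely to recover, and even the soluble portion may be partly inactive, so adding more protein will not make the comparison valid. Recent measurements from these tubes should be repeated.

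To confirm the diagnosis, thaw an untouched aliquot from −80 °C, if there is one, and titrate it beside the old sample on the same gel. A restored shift settles the matter. If no such aliquot exists, purify both proteins again, ideally in parallel.

If the material is irreplaceable, spin it at about 20,000 × g for 10 to 15 minutes at 4 °C, remeasure the concentration of the supernatant and test it that day. With enough protein, gel filtration will also remove soluble aggregates. Anything that still gives a discrete shift, competed by specific DNA, is adequate for pilot experiments or a qualitative control.

For the next preparation, snap-freeze single-use aliquots of 5 to 10 µl in liquid nitrogen and store them at −80 °C. Use low-binding tubes and a buffer with about 10% glycerol, a reducing agent and enough salt to keep the complex soluble, typically 150 to 300 mM. Keep the stock concentrated and dilute it just before use into buffer containing 0.1 mg/ml BSA. Thaw each aliquot quickly, hold it on ice and discard the remainder. Record a binding titration on the first aliquot so that any later decline is easy to recognise.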